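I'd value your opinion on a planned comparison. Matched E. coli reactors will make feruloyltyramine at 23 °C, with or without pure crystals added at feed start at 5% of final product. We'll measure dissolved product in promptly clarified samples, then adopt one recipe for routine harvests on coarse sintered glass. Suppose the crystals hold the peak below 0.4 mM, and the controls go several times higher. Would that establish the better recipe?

Precipitation in the sample tubes could understate the peaks, but prompt clarification largely takes care of that. My concern is that you would measure the liquid to choose a process whose success depends on the solid. Abundant growth surfaces draw material out of solution efficiently, but may distribute it among particles too small to drain well. A better reading can therefore accompany a worse harvest.

Your crystals should indeed lower the peak, and you could conclude that they control supersaturation. However, you would then adopt the recipe that tends to clog the glass. Reduced particle size is probably why, though it hasn't been measured and the evidence is thin.

Make the unseeded recipe your default. Its overshoot to 1.4–2 mM subsides to about 0.2 mM once the product nucleates. Seeds assist the recovery of respiration, but the initial drop still happens and the final titer is unchanged. If you go on with the comparison, vacuum-filter equal volumes of fresh broth through 16–40 µm glass, and choose on filtration time and product recovered.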